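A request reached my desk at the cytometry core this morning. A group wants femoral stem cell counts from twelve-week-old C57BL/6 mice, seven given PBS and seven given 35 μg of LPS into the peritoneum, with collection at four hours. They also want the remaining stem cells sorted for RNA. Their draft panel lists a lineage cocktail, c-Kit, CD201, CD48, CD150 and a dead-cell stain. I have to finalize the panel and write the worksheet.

Stem cells lose much of their surface CD201 within four hours of LPS, even though the population defined by the classical markers stays about the same size. With this draft panel, I would score those cells as absent and send the very responders the group wants into the waste.

So I am adding Sca-1. My worksheet will run from viable singlets to lineage-negative cells, then c-Kit⁺ Sca-1⁺, and end at CD48⁻ CD150⁺. That gate serves for both counting and sorting in all fourteen mice. The number per femur is stem cell events × beads added, divided by the product of bead events and the proportion of marrow stained.

CD201 stays in the tube as a readout. I will prepare a fluorescence-minus-one control and return its intensity, percent positive and both subset counts beside the total.

They may have omitted Sca-1 because inflammation can induce it on progenitors. That seems not to distort counts under these conditions, but the evidence is slim, so I will compare Sca-1 and c-Kit profiles across treatments. Any later harvest or different stimulus will need a pilot time course.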